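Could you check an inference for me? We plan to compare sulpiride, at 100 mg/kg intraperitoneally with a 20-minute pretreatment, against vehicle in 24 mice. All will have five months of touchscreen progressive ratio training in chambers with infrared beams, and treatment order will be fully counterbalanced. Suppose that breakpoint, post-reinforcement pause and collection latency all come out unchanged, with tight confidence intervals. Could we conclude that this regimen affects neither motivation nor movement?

Most referees would first ask whether an order effect had masked the drug, but your counterbalancing answers that. Consider instead that your three measures are all pieces of one long-established, cue-guided sequence. Behaviour of that sort can tolerate a degree of dopamine blockade that already curbs what animals do spontaneously. It is probably the training that protects it, although direct evidence for that explanation is lacking.

Your mice touch, collect and return to the screen many times a day, so agreement among those measures is less reassuring than it looks. None captures their undirected movement around the chamber. At your dose and timing, that movement can be down by close to a third at both ends while all three task measures hold. Your sentence would then deny a motor effect that was present, and tight intervals would only make the error more persuasive.

You could conclude that trained performance was preserved under these conditions. You could not conclude that movement was normal or that the drug was inactive. Make spontaneous activity a separate planned outcome, and predict a decrease. For each mouse, divide front and rear beam breaks by the minutes spent in the session, keep the two beams apart, and compare each with its vehicle value. If they fall, write that sulpiride reduced chamber activity at a regimen that left breakpoint and task latencies unchanged.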